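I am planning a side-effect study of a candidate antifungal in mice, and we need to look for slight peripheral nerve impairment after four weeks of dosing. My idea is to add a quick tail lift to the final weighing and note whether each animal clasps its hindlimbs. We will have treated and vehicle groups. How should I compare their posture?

Writing "no effect on posture" after a quick lift could give false reassurance. In L-MPZ heterozygous mice, which have a mild inherited neuropathy, the hindlimbs tend to close only after several minutes. Whether drug effects follow that course is unsettled, so allow time to see it.

Get approval to film six continuous minutes of suspension, ending early for distress. Choose landmarks and frames beforehand, then measure the angle between the hindlimbs blind to treatment. Compare the groups at 1–2 minutes and at 4–5 minutes, with the later window as primary. Also score clasping and angle over the first 30 seconds to learn whether the extra time helps.

Back up a late difference with motor nerve conduction and rotarod testing (20 rpm, three five-minute trials). Deficits would favor a motor cause, although treated mice might also hang more passively. No difference at any time means a negative test, which does not exclude nerve damage.

For later cohorts, switch to a brief measure if it clearly separates the groups, and retain six minutes if the difference appears only late.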